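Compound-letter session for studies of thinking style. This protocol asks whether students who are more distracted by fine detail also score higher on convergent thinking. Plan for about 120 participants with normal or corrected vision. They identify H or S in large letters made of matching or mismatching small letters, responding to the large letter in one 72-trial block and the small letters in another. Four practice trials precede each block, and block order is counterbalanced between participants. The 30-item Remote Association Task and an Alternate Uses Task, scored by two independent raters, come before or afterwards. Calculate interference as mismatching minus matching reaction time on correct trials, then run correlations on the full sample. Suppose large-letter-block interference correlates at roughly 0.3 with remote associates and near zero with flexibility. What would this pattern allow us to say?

Interference in the large-letter block measures how much the small letters intrude, so it suits your question about distraction by detail. I would consider whether pooling different task orders could create the correlation. To produce 0.3 alone, order would need to correlate at roughly 0.55 with both interference and remote associates. Practice may shift reaction times, but much of that cancels in the subtraction, and a short letter task is unlikely to move word-puzzle scores so far. Order will more probably add a little noise, which you can check by including it as a covariate.

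A difference score based on at most 36 trials per condition will also be noisy. That tends to shrink correlations, so it doesn't explain away the positive result, although it could hide a weak link with flexibility.

You could say that students more distracted by local detail tend to score modestly higher on this convergent thinking test, with about 9% shared variance and a rough 95% interval for the correlation of 0.13 to 0.45. Flexibility shows no evident association, though values up to about 0.2 in either direction remain possible. Compare the two correlations directly before claiming specificity. The pattern supports your hypothesis as an association, without showing that attention to detail causes better convergent thinking.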